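A negative result is weak evidence when the signal needs more than the activity being sought.

A T cell receptor can recognise healthy cells while eliciting almost none of the cytokine TNFα. Granule release exposes the recognition, probably because it needs less stimulation. Screening by cytokine alone can therefore pass a self-reactive receptor as tumour-specific.

The copper transporter ATP7A can be present in normal amounts yet invisible by antibody staining, which depends on its concentration in the Golgi. Only a measurement of total protein corrects the impression of loss. In each case, a different readout finds what the first overlooked.

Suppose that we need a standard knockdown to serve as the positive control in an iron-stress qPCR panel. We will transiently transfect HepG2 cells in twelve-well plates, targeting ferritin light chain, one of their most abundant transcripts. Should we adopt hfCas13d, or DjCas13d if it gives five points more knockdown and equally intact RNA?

Calling the options equally clean relies on one missing symptom, which lets through any harm that doesn't produce it. Cleavage of bystander RNAs stands where self-recognition and dispersed protein stood, and rRNA breakdown stands for cytokine output or Golgi concentration. We could end up treating nuclease-driven changes as an iron response in every later run. Unlike the staining problem, this one alters the sample, so better detection alone won't cure it.

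These high-fidelity enzymes are not equivalent. With abundant targets, DjCas13d can move hundreds of genes while rRNA appears undamaged, and hfCas13d usually moves far fewer at similar depletion. Evidence across labs is mixed, so test our own cells.

1. Choose hfCas13d because of the target's abundance, trying other guides if knockdown is inadequate.
2. Co-express an untargeted fluorescent reporter. At 24 to 48 hours, divide its targeting-guide signal by its non-targeting signal, and investigate ratios reproducibly below one.
3. Since a normal ratio doesn't prove specificity, confirm the panel's responses with siRNA before adopting the control.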